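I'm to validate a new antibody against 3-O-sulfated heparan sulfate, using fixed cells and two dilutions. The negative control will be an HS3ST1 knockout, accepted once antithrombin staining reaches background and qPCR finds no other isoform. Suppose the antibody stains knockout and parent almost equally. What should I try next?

My control would be declared empty of a whole family by a probe for part of it. Any relative without the recognised feature then passes as absent. The standard DNA test for livestock-associated Staphylococcus aureus CC398 does this: it recognises one animal lineage, so a separate Chinese one types as human.

Antithrombin likewise sees only certain 3-O-sulfated motifs. My antibody could be correctly staining the others, and I would discard it as nonspecific.

Background antithrombin binding and undetectable transcripts don't establish that 3-O-sulfate is gone. Such a knockout can keep about three-quarters of the measured total, although evidence for that figure is thin. So I'll test the control before changing antibodies. I'll purify heparan sulfate from about four million cells per genotype, digest with heparin lyases I and II, and quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards. The knockout can serve as a negative only for structures that disappear. Then I'll test the antibody on synthetic oligosaccharide pairs differing by one 3-O-sulfate, including motifs that remain.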